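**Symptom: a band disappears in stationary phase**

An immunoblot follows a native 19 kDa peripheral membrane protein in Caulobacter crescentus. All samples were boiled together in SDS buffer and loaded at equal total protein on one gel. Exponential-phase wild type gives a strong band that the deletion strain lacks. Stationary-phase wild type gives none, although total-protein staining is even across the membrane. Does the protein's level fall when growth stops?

Yes, that is the reasonable reading. Boiling can hide even small membrane-associated proteins, and it is a suspect when a target has never been seen in heated extracts. Here, the endogenous protein gives a strong, specific band after identical heating on the same blot, so this preparation detects it well.

Keep the protocol and confirm the drop with independent cultures. Run serial dilutions of the exponential-phase extract to estimate the smallest fraction of that signal you could see. Report the stationary-phase protein as below that limit, rather than absent.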